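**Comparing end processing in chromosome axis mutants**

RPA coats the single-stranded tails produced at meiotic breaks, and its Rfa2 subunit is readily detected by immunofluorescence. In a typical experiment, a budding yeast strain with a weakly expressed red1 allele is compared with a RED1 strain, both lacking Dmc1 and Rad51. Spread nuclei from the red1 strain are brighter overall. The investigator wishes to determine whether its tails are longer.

Overall brightness cannot settle this. Scarce Red1 favors large RPA clumps in DAPI-poor regions, and clumps occur even without resection. Stain matched rad50S strains, which leave their breaks unresected, and use them to define clumps by size and weak DAPI. Count clumps separately, and measure background-subtracted foci and tracks on the remaining chromatin, retaining nuclei with clumps. As this precaution is unvalidated, confirm that rad50S then reads near baseline. Judge tail length from a hotspot Southern blot, where extensive resection produces bands above the parental fragment.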